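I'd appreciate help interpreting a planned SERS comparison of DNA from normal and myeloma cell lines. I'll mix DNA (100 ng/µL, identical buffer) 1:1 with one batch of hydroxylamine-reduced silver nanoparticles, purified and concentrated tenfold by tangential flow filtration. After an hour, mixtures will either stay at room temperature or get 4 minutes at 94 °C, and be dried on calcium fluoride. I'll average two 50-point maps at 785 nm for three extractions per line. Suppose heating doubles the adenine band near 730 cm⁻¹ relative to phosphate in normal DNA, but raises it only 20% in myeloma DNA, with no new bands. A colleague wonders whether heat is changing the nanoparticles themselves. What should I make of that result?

Heating to 94 °C separates DNA strands, freeing adenine to contact silver, so a rise at 730 cm⁻¹ is expected. Your colleague is right that heat can also aggregate or reshape the particles. However, both DNAs meet the same colloid, buffer and heating, and dividing by phosphate removes most of any overall change in enhancement. To explain your result, the silver would have to favour adenine by 100% in one mixture and 20% in the other, which would itself require a difference between the DNA samples.

Chemical damage is another possibility. Hydroxylamine can modify bases, but filtration should have removed most of it along with the synthesis salts. Heat can release adenine, which scatters strongly on silver, but four minutes near neutral pH should free only a tiny fraction, roughly hundredths of a percent or less. Drying concentrates the buffer and can change DNA conformation, but every sample is dried, and calcium fluoride has no interfering band here. None of these is likely to produce so large a difference between lines.

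The point to examine in your existing spectra is the starting ratio. Myeloma DNA could respond less because its bases are already exposed, through breaks or single-stranded regions, or because heating exposes fewer of them. A higher unheated ratio that converges with normal DNA after heating would support the first explanation, while similar starting ratios would support the second.

I would read the result as a real difference between the DNA preparations in how much heating increases adenine's access to silver, with nanoparticle changes a minor contributor at most. Preheating the colloid alone, cooling it and then adding DNA would address your colleague's question, and I would not expect it to reproduce the doubling. The result does not by itself identify the structural cause or establish a general signature of myeloma.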